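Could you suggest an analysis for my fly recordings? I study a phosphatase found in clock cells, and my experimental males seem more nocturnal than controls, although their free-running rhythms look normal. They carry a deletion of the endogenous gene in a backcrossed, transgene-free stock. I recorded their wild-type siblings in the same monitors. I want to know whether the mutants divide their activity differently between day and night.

Day/night activity can shift when tim-Gal4 drives even an unrelated protein, with period and rhythm strength unchanged. Parental controls miss that artifact, so overexpression experiments need comparisons with proteins such as β-galactosidase under the same driver. Your deletion flies make no driven protein, however, so their wild-type siblings are the right control.

Go ahead with the ordinary comparison. Calculate (D − N)/(D + N) from each fly's mean day and night activity, and compare genotypes separately for light-dark and darkness. Then inspect D and N to see which changed.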